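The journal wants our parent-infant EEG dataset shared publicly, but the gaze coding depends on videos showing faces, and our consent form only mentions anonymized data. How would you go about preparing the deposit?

I'd deposit the de-identified EEG and the coded gaze events, and keep the videos out. Faces and voices are identifiable, so your consent doesn't cover them, and blurring would remove the very information that was coded. The codes are enough to reproduce your analyses, and journals routinely accept this restriction. First, get written confirmation from your ethics board or data protection officer that the consent covers public release, since data may not count as anonymous while you hold a linking key.

Organize the recordings in EEG-BIDS, using MNE-BIDS or the EEGLAB plugin, with parent and infant as separate subjects linked by a dyad ID. Export gaze as event files giving onset, duration, who was looking and at what, all on the EEG clock. Include the synchronization markers, rejected segments, coding manual, second coder's codes and analysis scripts, so people can judge the coding without seeing it.

Assign fresh random IDs, remove birth dates, shift recording dates and coarsen ages and demographics. Check EEG headers, marker files and coder comments particularly carefully, because names and original filenames survive there. ELAN or Datavyu project files can also carry identifying paths, so share plain text exports. Then run the BIDS validator and have a colleague reproduce one main result from the deposit alone.

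OpenNeuro is a good home if unrestricted CC0 release is approved. Otherwise, use a controlled-access repository. If the editor insists on the videos, you would need to reconsent families, and Databrary is designed for sharing such recordings with authorized researchers. Its release wording is also worth adding to your next consent form.

Send the editor your proposed statement now: "De-identified EEG, gaze annotations and analysis code are available at [DOI]. Videos cannot be shared because they identify participants and consent did not cover their release." Avoid offering videos on request, since your consent doesn't cover that either.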